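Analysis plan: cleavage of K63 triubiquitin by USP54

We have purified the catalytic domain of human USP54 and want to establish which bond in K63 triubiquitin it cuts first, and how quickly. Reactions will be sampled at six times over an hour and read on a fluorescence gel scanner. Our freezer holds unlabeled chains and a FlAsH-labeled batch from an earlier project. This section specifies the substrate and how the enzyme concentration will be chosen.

We will not use the FlAsH batch, because FlAsH impairs USP54 and can make its cleavage rate read low. Extra enzyme would only conceal that error. We will rebuild the chains with a single cysteine in a C-terminal tail on the proximal ubiquitin, attach TAMRA–maleimide, and remove free dye. Before optimizing enzyme concentration, we will digest labeled and unlabeled chains under identical conditions and compare them by Coomassie staining. The unlabeled reaction will determine the working concentration. Any lag in the labeled reaction will be investigated before we report a rate.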